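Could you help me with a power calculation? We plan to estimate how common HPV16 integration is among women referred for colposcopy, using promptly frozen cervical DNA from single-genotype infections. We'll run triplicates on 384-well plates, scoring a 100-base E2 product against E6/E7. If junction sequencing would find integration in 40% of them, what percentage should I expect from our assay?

You're estimating a total from one sign that only some members display. Such counts run low, because everything without the sign joins the negatives. Oceanographers encounter this with a symbiont of diatoms that they count by its orange glow: in certain blooms it glows red like its host, and occupied cells pass for empty.

Your orange glow is loss of that E2 product. An integrant opened in E1 or a late gene can keep it and look episomal. E2 alone misses roughly a quarter of integrations, so expect about 30%, and fewer if viral loads are high.

Since the ratio responds only to interruptions within the amplified stretch, widen that stretch before fixing your sample size. Use five 1–2 kb amplicons spanning E1, E2, E4/E5, L2 and L1, with an E6/E7 reference of comparable length. Count a sample as carrying integration when any ratio drops to 0.9 or below, after confirming that intact controls stay above this. You should then recover a little over nine in ten.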